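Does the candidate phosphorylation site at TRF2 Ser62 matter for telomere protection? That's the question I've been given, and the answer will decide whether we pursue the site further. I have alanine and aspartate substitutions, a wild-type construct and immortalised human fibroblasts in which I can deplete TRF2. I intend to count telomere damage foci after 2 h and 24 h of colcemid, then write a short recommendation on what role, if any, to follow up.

The standard analysis calls the 2 h foci interphase damage and the later increase mitotic, but that misassigns these alleles. Both Ser62 substitutions protect interphase telomeres in depleted fibroblasts while allowing metaphase foci by 2 h. I would end up recommending work on a general interphase defect that isn't there, and subtracting away the interesting phenotype.

I'll add untreated interphase nuclei for every construct and count γH2AX at telomeres, with unrescued depletion as the positive control. Spreads will get 100 ng/mL colcemid, and I'll plot each time point separately. Undepleted cells will supply the normal 24 h rise that overexpressed wild type holds down. Mutant nuclei get compared with wild-type nuclei, and mutant spreads with wild-type spreads.

Because both the phospho-null and the phospho-mimetic change give early foci, the pattern implicates the residue without showing that it is phosphorylated. If my excess appears only in spreads, I'll recommend following up Ser62 for its role in keeping telomeres protected at metaphase.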